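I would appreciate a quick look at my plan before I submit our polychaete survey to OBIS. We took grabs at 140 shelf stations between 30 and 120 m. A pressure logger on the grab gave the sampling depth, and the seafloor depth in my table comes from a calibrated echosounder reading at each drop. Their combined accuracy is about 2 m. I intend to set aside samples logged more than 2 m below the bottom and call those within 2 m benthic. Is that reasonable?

Yes, your plan is suitable as it stands. Heavy losses arise when aggregated shelf records are compared with gridded bathymetry, where a pixel may poorly represent the spot sampled. That comparison can reject something like half the records with depths even when a broad contour check rejects hardly any, which is why the two are reported separately. Your bottom depths were sounded at each drop, so there is no pixel to disagree with.

Make sure that both readings are measured downward from the sea surface, then subtract the sounding from the logger depth. Accept differences between −2 and +2 m as benthic. Set aside larger positive values and consult the deck log for transcription errors or logger drift. Look at large negative values too, since a grab may have closed early.

Rejection rates are not consistent from one team to another, so establish yours by plotting the differences for all 140 stations. They should cluster near zero. Then submit the data with both depths, your tolerance and the number of samples excluded.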